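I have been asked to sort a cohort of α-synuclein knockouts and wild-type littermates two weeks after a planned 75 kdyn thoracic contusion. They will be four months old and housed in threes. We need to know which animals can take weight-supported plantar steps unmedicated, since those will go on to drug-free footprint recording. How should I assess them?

A mutation that affects the production of movement makes me cautious, because performance can then misrepresent the tissue beneath it. Injured knockouts can trail controls by about two Basso Mouse Scale points despite better axon sparing, probably through weak dopamine drive. If I were inferring damage, I would score both genotypes before and 15 minutes after a D1/D5 agonist.

But my question concerns unmedicated stepping itself. A mouse that lacks drive is as unable to supply those footprints as one that lacks axons. The effect may well occur, and the list will still be right.

I will use ordinary drug-free scoring on day 14, with two blinded raters, and pass each mouse that steps plantarly, scoring at least 4.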